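Dear colleague,

A measurement that involves chemistry can make the very thing it reports. Plant biologists detect splicing of bZIP60 RNA by the size of a PCR product. Yet wholly unspliced template yields a little product of the spliced size, probably because hairpins disturb copying, and resting plants seem to be splicing.

Those who measure phenylalanine meet something similar. Its precursor, arogenate, turns into it under the mild acidity of an unbuffered extract, so precursor-rich leaves seem richer in phenylalanine than they are. Each procedure turns a related molecule into the one being sought. Now to your project.

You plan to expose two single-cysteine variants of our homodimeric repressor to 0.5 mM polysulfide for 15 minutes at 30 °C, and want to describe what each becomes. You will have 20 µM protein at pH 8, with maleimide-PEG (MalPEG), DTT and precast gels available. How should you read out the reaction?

The obvious choice, tagging with MalPEG, puts a reaction between you and your answer, with the same opportunity for conversion. Your arogenate, or unspliced template, would be a crosslinked dimer. During labeling it can become PEGylated monomer, probably because its sulfur bridge is cleaved. DTT then removes the PEG, exactly as for a persulfide. Unlike the faint PCR peak, this can involve the whole sample, and you would miss the crosslink altogether.

Fortunately, you can see dimers without any tag. Divide each reaction into three, leaving one portion unlabeled, giving one 1–5 mM MalPEG, and giving the last MalPEG followed by excess DTT. Run them on non-reducing SDS-PAGE, and don't boil them. Take a reversible shift as evidence of added sulfur, and let each variant's unlabeled lane tell you whether it was monomer or dimer.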